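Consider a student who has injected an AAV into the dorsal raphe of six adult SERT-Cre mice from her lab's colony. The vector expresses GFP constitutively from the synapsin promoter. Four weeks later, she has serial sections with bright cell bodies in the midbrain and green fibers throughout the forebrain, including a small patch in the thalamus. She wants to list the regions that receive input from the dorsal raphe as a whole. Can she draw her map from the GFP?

A viral reporter shows that a neuron expressed the vector, which does not prove what transmitter it uses. That matters when you rely on a Cre-dependent virus to pick out serotonin neurons. Such vectors, FLEX included, can express without Cre, so some green axons belong to other cells even when the injection site looks largely specific. In that experiment, you would stain each target for serotonin and its transporter, and map it only after confirming the green axons themselves.

But look at her vector. It is constitutive, so the Cre in these mice plays no part, and there is no restriction that could fail. She is also asking about the whole nucleus. An axon from a glutamate or GABA neuron belongs on her map, and demanding a serotonin marker would throw away real results. She can go ahead with ordinary anterograde tracing.

First, she stains a regularly spaced series for GFP, using nickel-enhanced DAB to bring out faint fibers. A section from an uninjected brain shows her the background.

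Second, she plots the labeled cell bodies against an atlas. They define the source, wherever the pipette was aimed, so she sets aside any brain with substantial labeling in neighboring nuclei.

Third, she follows the fibers forward and examines their shape. Winding axons studded with varicosities indicate a terminal field, while smooth, straight ones are probably on their way elsewhere. She judges the thalamic patch by the same rule.

Finally, she records the terminal fields for each mouse and notes which recur across the well-placed injections. She calls the result a map of dorsal raphe projections, and GFP is the right evidence for that claim.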